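Reading hastily, I would have called a band near 55 kDa on a mouse brain blot the expected amyloid oligomer. But the amyloid antibody can give that band in mice making mutant human tau and no human amyloid, possibly by recognising tau. The right size doesn't establish identity.

My plasmid reading makes a related point. A big DNA circle, opened with a nuclease, can migrate alongside a similarly sized linear plasmid, leaving the count one short. Each time, finding something where it belongs stops people asking what else is there.

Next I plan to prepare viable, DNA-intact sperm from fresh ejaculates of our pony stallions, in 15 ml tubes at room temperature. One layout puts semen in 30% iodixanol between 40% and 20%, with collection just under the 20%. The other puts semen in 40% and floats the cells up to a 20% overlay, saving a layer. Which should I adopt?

The shorter layout asks me to trust a band because good cells should end up there. Dead and fragmented sperm are also lighter than 40%, so they should rise to the same spot, as the opened circle joins the linear plasmid. I would overrate the preparation and mistake its high yield for success.

I don't need a specific probe, as the blots do, because stallion sperm offer a usable density difference. At 30% (1.163 g/ml), intact cells mostly rise and damaged ones sink. The 40% is just somewhere for them to land.

So I'll take the three layers, 2 ml apiece. I'll dilute gel-free semen with equal warm extender, mix that with equal 60% stock, and spin the assembled gradient at 1,000 × g for 20 minutes. After removing the surface cells, I'll keep only the 20%/30% interface.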